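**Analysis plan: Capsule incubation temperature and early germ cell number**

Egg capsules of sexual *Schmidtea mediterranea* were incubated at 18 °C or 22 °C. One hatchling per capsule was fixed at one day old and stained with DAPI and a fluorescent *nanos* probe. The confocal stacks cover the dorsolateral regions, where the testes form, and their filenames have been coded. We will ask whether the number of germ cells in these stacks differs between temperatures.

**Cell definition.** Scoring by *nanos* alone overcounts hatchling germ cells about 2.5-fold in the anteroventral, female region, where many positive cells lack *piwi-1* and are probably somatic. Counts there require both markers. Our stacks are dorsolateral, where essentially every *nanos*-positive cell also expresses *piwi-1*, so the existing stain is sufficient.

**Analysis.** A blinded scorer will count each nucleus surrounded by *nanos* signal once, applying no correction. With the animal as the replicate, we will report the difference in mean male germ cell number and its 95% confidence interval.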